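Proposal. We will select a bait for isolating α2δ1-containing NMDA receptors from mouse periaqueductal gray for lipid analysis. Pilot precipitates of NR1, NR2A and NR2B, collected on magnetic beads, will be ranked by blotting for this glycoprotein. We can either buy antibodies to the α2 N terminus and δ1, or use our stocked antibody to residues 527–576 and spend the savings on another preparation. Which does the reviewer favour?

Review. The cheaper route ranks different pools of a modified protein by the response of one short region. If that region is less accessible in some pools, they fall down the ranking regardless of yield. Surface labelling shows the danger: mouse TMC1 reaches the cell surface but takes up little biotin tag, probably because its external lysines are unavailable.

Your equivalent of those lysines is the internal epitope. Judged by it, NR2A would probably win, and you might abandon two useful baits.

Please buy the antibodies. The stocked one can detect α2δ1 in input and NR2A samples yet miss what accompanies NR1 and NR2B, conceivably because those pools bear different glycans. Another preparation would reproduce that bias. Give each new antibody its own blot of every reduced eluate, with input and IgG precipitate. Retain all baits for which both signals consistently exceed IgG, and compare them using unsaturated N-terminal bands.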